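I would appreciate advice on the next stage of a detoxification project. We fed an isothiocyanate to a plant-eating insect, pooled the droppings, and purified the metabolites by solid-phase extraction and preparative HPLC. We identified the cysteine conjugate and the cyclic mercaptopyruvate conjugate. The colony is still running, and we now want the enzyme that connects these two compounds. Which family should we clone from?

Find out what happens to the cysteine nitrogen before choosing. Your product suggests transamination, but it can also arise during cleanup from a 4-amino analogue that still carries that nitrogen.

Analyze fresh, unpurified droppings extract by LC-MS, searching 0.984 Da below the product, and repeat after each purification step. Next, feed the [¹³C₃,¹⁵N]cysteine conjugate. A four-dalton gain in the lighter compound, against three in your product, favors amino group oxidation, perhaps by an L-amino acid oxidase. The precedent is a single beetle species and both routes could coexist, so test tissue extracts for oxygen or keto acid dependence before cloning.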